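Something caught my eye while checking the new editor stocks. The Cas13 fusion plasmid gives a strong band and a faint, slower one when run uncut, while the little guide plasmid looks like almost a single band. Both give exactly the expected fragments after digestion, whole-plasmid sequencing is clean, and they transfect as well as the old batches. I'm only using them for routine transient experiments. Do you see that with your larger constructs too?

That pattern is normal for larger plasmids, and your stocks sound fine to use. The strong band is supercoiled plasmid, and the faint, slower one is most likely the nicked, open circular form. A single break in either strand relaxes the whole molecule, so a big Cas13 fusion construct is more likely to pick one up during preparation than a small guide plasmid. A little supercoiled dimer can also run there. Both give the same fragments as the monomer after digestion, and neither matters at that level for transient work.

With correct digests, clean sequencing and unchanged transfection, there is no reason to re-prep or run more checks. Keep a working aliquot in the fridge and the rest at -20 °C in TE or elution buffer, and save the gel image for comparison. I'd only make a fresh prep if the slower band became dominant or a smear appeared, particularly if transfection dropped too.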